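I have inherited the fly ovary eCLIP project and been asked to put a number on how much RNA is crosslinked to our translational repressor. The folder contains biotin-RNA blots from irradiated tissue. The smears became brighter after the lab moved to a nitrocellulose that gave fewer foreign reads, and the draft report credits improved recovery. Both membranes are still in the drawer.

Brighter might just mean stickier. A cleaner nitrocellulose can hold more non-crosslinked RNA, so I need equal irradiated and unirradiated preparations, split across both products. I'll measure the excision regions at one unsaturated exposure, subtract local background and divide unirradiated by irradiated signal.

Around a tenth would be unsurprising, while a fifth or more deserves investigation. Those guides rest on few products, so my own lanes matter most. I won't discard data over visible background, since eCLIP enrichment usually survives it. First I'd check whether input-normalized enrichments agree between membranes as closely as between replicates.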